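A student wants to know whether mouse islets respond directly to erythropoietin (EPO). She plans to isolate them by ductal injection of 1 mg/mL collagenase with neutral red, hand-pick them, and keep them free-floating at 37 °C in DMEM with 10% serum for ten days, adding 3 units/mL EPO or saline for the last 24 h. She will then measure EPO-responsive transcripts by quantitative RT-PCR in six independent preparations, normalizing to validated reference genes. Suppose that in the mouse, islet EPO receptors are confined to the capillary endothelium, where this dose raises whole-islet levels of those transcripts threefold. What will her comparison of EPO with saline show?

She will most likely find little or no difference between EPO and saline. Whether the receptor survives preparation is decisive here, because only endothelial cells carry it. Collagenase isolation leaves many capillary cells inside the islets, but they are cut off from blood flow and largely disappear within several days of ordinary free-floating culture. By the time she adds EPO on day nine, the islets will consist mostly of endocrine cells that cannot respond. Six preparations and good reference genes will only make this misleading negative more convincing. She should treat freshly isolated islets instead, and follow Pecam1 and Epor expression to confirm that the responsive cells are still present.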